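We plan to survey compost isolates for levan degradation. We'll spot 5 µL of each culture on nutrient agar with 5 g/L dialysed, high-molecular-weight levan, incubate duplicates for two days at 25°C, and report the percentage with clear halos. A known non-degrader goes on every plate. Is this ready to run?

**Best answer**

Your rule recognises just one outward sign, so activity that shows up differently will count as absent. Worm researchers can miss the regulator DAF-16 this way, watching for two genes to rise when other targets are falling instead. With clearing as your only sign, you may underestimate degraders.

Endo-levanase can actually cloud levan agar. Expressing E. coli forms a wide turbid halo, and concentrated purified enzyme leaves a clear centre surrounded by turbidity. Whether your isolates do likewise needs a pilot.

Score both changes as candidates, melt plugs from the zones, and compare them with distant and control plugs by thin-layer chromatography. If cloudy zones contain oligosaccharide ladders that the controls lack, include them in your count.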